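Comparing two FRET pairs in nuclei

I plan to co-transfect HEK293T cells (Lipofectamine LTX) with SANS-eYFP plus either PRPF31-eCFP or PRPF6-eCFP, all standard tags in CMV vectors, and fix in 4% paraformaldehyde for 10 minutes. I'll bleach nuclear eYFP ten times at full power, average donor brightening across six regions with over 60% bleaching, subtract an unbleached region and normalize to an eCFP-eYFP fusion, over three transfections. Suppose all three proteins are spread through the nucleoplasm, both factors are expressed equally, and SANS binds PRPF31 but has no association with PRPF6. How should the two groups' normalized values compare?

Let's start with whether crowding alone could give us FRET in the PRPF6 cells. This pair has a Förster radius of about 5 nm, and putting one acceptor within that distance of each donor by chance takes roughly 3 mM. CMV expression gives us perhaps 1–10 µM in the nucleus. With the proteins spread through the nucleoplasm, random neighbours should contribute under 1% efficiency, against roughly 25–35% for the fusion.

Next, we have standard tags, which dimerize weakly, with a dissociation constant near 100 µM. At a few micromolar, only a few percent of donors would pair up, adding perhaps one percentage point. That could grow in the very brightest nuclei, but equal expression gives both groups a similar background.

Then we should check the bleach. Fixation stops fresh acceptor from diffusing in, and bleaching 60–90% recovers about that share of the donor's lost signal, so we compress the difference without reversing it. Intense bleaching can also turn a little eYFP into a cyan-emitting product, which an unbleached region won't correct. That offset should be small and shared, and cells with only SANS-eYFP would measure it.

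So we expect PRPF31 to give the higher normalized value, with PRPF6 near zero or slightly above it. As a rough illustration, 5–10% efficiency for PRPF31 would normalize to 0.15–0.35, against about 0.05 or less for PRPF6. The actual gap depends on the fraction of PRPF31 bound and how close the complex holds the tags.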